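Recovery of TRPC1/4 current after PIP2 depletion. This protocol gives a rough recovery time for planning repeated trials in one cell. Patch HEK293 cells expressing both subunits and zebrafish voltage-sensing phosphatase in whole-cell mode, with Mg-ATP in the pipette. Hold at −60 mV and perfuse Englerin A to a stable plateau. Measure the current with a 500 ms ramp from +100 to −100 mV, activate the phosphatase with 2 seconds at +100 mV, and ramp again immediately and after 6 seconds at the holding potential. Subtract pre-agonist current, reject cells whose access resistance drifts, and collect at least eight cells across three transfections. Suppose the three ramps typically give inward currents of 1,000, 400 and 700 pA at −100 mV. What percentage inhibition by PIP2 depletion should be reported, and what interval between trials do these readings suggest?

The current falls by 600 pA from 1,000 pA and regains 300 pA in 6 seconds. Reading those changes as PIP2 loss and resynthesis depends on what else the voltage protocol does.

One possibility is that 2 seconds at +100 mV inactivates the channels independently of the phosphatase. To explain the result, this would have to remove hundreds of picoamps, persist through the ramp and take seconds to reverse. Voltage-dependent gating of these channels is generally much faster, and Englerin A supports sustained currents. Calcium entry is also reduced at +100 mV, making calcium-dependent inhibition an unlikely consequence of the step. Recovery over several seconds instead fits rephosphorylation of PI4P with Mg-ATP present. A catalytically inactive phosphatase would confirm the attribution, but a large voltage artefact is not expected.

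The measuring ramp also begins at a voltage that activates the phosphatase, so even the baseline could be slightly depleted. However, the zebrafish enzyme needs strong depolarisation, and the ramp spends only 125 ms above +50 mV, mostly well below full activation. That is roughly a few percent of the enzyme activity delivered by the step. It could shift the readings modestly, but would have to approach the effect of the step to upset a rough estimate. Likewise, the half second taken to reach −100 mV allows only a few percent of the lost current to recover.

The result to report is therefore about 60% inhibition at −100 mV for this 2 second pulse, which need not represent complete depletion. Half the deficit recovers in about 6 seconds, giving a time constant of roughly 9 seconds if recovery is exponential. About 95% recovery then takes 26 seconds and 99% takes 40 seconds. Because this rests on one recovery point, an interval of about 45 to 60 seconds is sensible, with return to baseline checked before each trial.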